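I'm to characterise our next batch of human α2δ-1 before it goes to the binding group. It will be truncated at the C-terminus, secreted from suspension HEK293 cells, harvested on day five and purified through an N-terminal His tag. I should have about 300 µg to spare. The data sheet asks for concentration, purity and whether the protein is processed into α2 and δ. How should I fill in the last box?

My first thought is to run it with and without DTT and look for a drop. But then I'd be inferring that a piece had left from how fast the remainder travels. Migration depends on shape and detergent binding as well as mass, so a treatment can move a band without removing anything.

Reduction usually slows a single chain, which makes a faster band persuasive. This construct, though, is a known exception. It goes from about 200 to 180 kDa with DTT while being mostly uncleaved, and nobody knows why. That is roughly what losing δ would look like, so I'd write "processed" on a tube of mainly single chains. Blotting for the His tag wouldn't help, since it stays with the large band either way.

Neither the direction nor the size of the shift can fill that box. I need to know whether the reduced main species keeps its C-terminus and its mass. I'll blot reduced and unreduced samples with a δ-specific antibody, keeping the region around 25 kDa and below on the gel. Signal in the reduced main band means uncleaved protein. I'll also leave an aliquot in 10 mM DTT overnight at 4 °C, desalt it, and compare it with unreduced material by linear MALDI-TOF. Cleaved protein should lose about 11 kDa plus glycans, whereas uncleaved protein should match within about 0.1 kDa.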